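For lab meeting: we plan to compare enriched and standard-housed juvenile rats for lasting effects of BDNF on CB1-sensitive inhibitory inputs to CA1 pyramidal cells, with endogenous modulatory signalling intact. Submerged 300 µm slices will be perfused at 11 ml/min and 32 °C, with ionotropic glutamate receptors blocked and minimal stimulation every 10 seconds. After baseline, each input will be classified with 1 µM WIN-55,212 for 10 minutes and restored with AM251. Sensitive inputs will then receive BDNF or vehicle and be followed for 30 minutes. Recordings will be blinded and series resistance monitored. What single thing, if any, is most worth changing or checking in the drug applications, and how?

I need the slice to have working endogenous signalling when BDNF arrives, so I'll follow what each application leaves behind. WIN-55,212 is lipophilic and washes out of slices slowly, which is presumably why AM251 is being used to restore the response. But AM251 does that by occupying CB1 receptors, and it is also very lipophilic and persistent. A recovered IPSC would therefore be one recorded under CB1 blockade, possibly with tonic suppression removed as well.

Does that matter for BDNF? Postsynaptic TrkB activation can mobilise endocannabinoids, which reduce GABA release through presynaptic CB1 receptors. That is a leading route by which BDNF could affect precisely these inputs. With it blocked, I could see no effect, or only a CB1-independent remainder, and miss a real housing difference. Vehicle controls would share the blockade, while blinding and series resistance monitoring would not reveal it.

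Would the fast perfusion rescue things? At 11 ml/min the bath exchanges quickly and oxygenation should be good, but drug partitioned into the tissue will still leave slowly. The flow should help BDNF delivery, and stimulation at 0.1 Hz is unlikely to induce plasticity itself, so neither worries me as much.

I could move WIN to the end, but if BDNF has already depressed release through CB1, it might occlude the test and make sensitive inputs look insensitive. I would rather classify beforehand with something reversible. Depolarisation-induced suppression of inhibition is CB1-dependent, works with ionotropic glutamate receptors blocked and recovers within about a minute or two. It needs modest calcium buffering in the pipette, and several trials to average out the failures of minimal stimulation.

As planned, the experiment runs a serious risk of blocking the effect it is meant to measure. I would replace the initial WIN and AM251 step with a few depolarisations to 0 mV for about five seconds, then re-establish baseline before BDNF or vehicle. Since housing could alter that suppression too, I would apply WIN at the end of vehicle recordings to verify the classification in both groups.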